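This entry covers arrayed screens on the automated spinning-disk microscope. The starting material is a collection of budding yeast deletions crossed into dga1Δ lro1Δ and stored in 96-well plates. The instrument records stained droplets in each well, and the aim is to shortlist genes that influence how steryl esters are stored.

1. **Grow the screening plates at 37°C for 24 hours with shaking.** Start at OD600 0.1 in inositol-free synthetic medium with 2% glucose. At the customary 30°C, droplets are so scarce and small that even seipin mutants may pass as normal. Warmth boosts steryl ester stores and droplet counts, making those mutants stand out.
2. Put parent and ldb16Δ wells on every plate, prepare three biological replicates, and keep copies at 30°C. These show whether warming works in your plate format.
3. Flag wells that die or fall short of stationary phase, since heat sensitivity confounds scoring.
4. Acquire whole-cell stacks with 1 µg/mL BODIPY 493/503. Score size distributions and counts, including empty cells, because averages conceal mixtures of tiny and huge droplets.
5. Repeat any plate unless the parent gains droplets and ldb16Δ is distinctly abnormal. Its negatives are otherwise uninformative.
6. Retest hits without heat by inducing ARE1 in cells lacking all four neutral lipid acyltransferases. Warming also remodels membranes, and its advantage is untested beyond the seipin complex.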